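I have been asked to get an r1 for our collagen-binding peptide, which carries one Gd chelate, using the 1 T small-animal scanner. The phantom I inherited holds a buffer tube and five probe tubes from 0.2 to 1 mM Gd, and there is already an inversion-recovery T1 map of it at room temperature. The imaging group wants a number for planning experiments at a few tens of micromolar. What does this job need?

I should rebuild the phantom with about eight concentrations from 0.02 to 2.5 mM assayed Gd and work out r1 tube by tube. For each region of interest, that means subtracting the buffer's 1/T1 from the tube's, in s⁻¹, and dividing by mM Gd.

Regressing the existing map would be quicker, but peptide conjugates can cluster as they get more concentrated, tumble more slowly and relax water better. Relaxivity could roughly double across my new range while the old tubes still gave a convincing line, too steep for micromolar work. The evidence comes from relaxation behavior in few peptides, so my tubes must settle it for ours.

The weakest tube will differ only modestly from buffer. I will therefore put duplicates of both at different positions to catch spatial bias in the map.

Then I will plot r1 against log concentration with error bars. If it is level, one slope will do. If it climbs, the imaging group gets the curve and its dilute plateau or, failing a plateau, the lowest reliable value as a probable ceiling.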